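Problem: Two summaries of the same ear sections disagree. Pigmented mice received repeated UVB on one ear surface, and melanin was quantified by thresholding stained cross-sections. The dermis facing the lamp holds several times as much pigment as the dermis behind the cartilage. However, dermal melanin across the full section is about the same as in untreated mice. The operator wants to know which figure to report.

Likely cause: Both measurements may be correct. Repeated UVB can raise dermal melanin near the lamp while lowering it on the far face, leaving the total close to normal. A ratio between faces then counts the far face's loss as extra gain. With equal baselines and a constant total, a threefold ratio would mean only a 50% rise on the irradiated face.

Remedy: Use matched sham animals as the reference, stained and thresholded with the treated ones. Outline the dermis on each side of the cartilage, and record melanin area per millimeter of ear length so that thickening cannot dilute it. Average within each mouse. From the treated group's exposed and shaded means, E and S, and the corresponding sham means, E0 and S0, report E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals.

Interpretation: Describe opposite changes with a steady total as an altered distribution. They do not prove that pigment crossed the cartilage or was exactly conserved. The pattern is known from a single laboratory, so confirm it with your own S/S0.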